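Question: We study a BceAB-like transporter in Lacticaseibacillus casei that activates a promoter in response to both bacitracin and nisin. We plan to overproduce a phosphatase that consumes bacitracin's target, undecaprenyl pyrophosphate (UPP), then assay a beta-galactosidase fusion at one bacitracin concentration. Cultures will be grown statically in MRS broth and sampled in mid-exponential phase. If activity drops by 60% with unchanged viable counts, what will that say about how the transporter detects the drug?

Best answer: You would be judging what a sensor recognises from how loudly it responds. Response size depends on everything between detection and readout, so altering a cell's metabolism can reduce it while recognition stays the same. Your phosphatase might do that, and you would wrongly take the drop as proof that the transporter detects drug bound to UPP. By itself, the result would be inconclusive.

In Bacillus subtilis, overproducing such an enzyme can halve reporter output nonspecifically despite normal viability. The cause is unknown and other labs report mixed results, so in your organism this is a suspicion to check.

Titrate bacitracin from zero through the subinhibitory range, reaching a plateau if possible. Scale each strain to its own minimum and maximum, and fit the half-maximal dose (EC50). Repeat with nisin, which binds lipid II. If you can, also delete the main UPP phosphatase and complement it, because building up the target may be more revealing than draining it. Target dependence should shift the bacitracin EC50 while leaving the nisin response alone.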